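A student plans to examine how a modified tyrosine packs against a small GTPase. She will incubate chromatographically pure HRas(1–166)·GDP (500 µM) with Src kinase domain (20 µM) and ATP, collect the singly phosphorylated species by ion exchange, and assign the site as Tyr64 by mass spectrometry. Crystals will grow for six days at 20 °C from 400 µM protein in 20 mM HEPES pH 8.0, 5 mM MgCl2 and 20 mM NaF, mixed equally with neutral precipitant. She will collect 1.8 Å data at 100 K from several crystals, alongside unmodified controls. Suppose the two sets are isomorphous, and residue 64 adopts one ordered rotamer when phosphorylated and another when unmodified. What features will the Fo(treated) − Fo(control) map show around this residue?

An isomorphous difference map uses the differences between two sets of measured amplitudes, with phases usually taken from the control model. It shows positive density where the treated crystal has gained electrons and negative density where it has lost them. Atoms that occupy the same positions in both crystals cancel.

For the phosphate to appear, it must survive six days of crystallisation. Phosphotyrosine is chemically stable for far longer than this near neutral pH at 20 °C, so appreciable loss would require a phosphatase. The protein is purified, the singly phosphorylated species has been isolated, and fluoride gives some further protection against trace enzymes. The site should therefore be close to fully occupied.

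Two changes then contribute. First, phosphorylation adds one phosphorus and three oxygen atoms, about 40 electrons in a compact group, which is easily detected when ordered at 1.8 Å. Second, the change of rotamer removes the aromatic ring and its oxygen from one position and places them in another. The backbone and Cβ should move little, and any region where the two ring positions overlap will largely cancel. If the phosphate displaces an ordered water, the positive density will be weaker at that spot.

**The map will therefore show paired negative and positive features at residue 64. Negative density will cover the ring and hydroxyl of the unmodified rotamer. Positive density will cover the ring in its new position and extend into a strong, roughly tetrahedral phosphate peak, probably the largest in the map, centred about 1.6 Å from the new phenolic oxygen position.** Smaller peaks may mark neighbouring side chains or waters that adjust, while the unchanged backbone will be essentially featureless.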